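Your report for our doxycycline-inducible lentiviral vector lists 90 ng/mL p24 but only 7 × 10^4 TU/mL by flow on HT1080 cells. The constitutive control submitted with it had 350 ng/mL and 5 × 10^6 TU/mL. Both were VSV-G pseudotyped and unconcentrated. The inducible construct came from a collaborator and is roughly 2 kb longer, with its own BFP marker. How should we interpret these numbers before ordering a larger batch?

Hold off on scaling up, because the flow titer may be an underestimate. Your vector gave about fourfold less p24 and 18-fold fewer TU per ng (roughly 800 versus 14,000), so most of the gap is in detection or infectivity.

1. Check what drives BFP. If it is inducible, retiter with and without 1 µg/mL doxycycline for 48 to 72 hours, supplying rtTA if the vector lacks it.
2. If BFP is constitutive, request an integrated-copy titer by ddPCR. Many copies with few positives indicate a dim marker.
3. If copies are also low, suspect the extra length or construct design. Sequence the plasmid, checking the LTRs and any internal polyA signals.

If the plasmid is intact and the titer really is low, order the batch concentrated 100-fold and pilot it on your target cells.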